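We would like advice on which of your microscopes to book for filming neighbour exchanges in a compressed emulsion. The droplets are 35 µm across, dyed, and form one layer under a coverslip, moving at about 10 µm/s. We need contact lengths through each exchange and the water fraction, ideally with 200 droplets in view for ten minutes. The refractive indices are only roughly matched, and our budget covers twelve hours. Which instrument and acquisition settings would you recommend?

Book an inverted widefield fluorescence microscope with an sCMOS camera and a 20× objective of about NA 0.75. A monolayer needs little optical sectioning, and widefield captures the whole field quickly with modest bleaching. Add a short confocal session to calibrate the water fraction.

I would start with these settings:

- Your 200 droplets occupy roughly 460 × 460 µm. A typical 2048 × 2048 camera with 6.5 µm pixels covers 665 µm at 20×, so cropping to 1600 × 1600 still holds about 250 droplets at 0.33 µm per pixel.
- Record at 10 frames per second, giving 1 µm of travel per frame. The final collapse of a contact is faster, so also take short, tightly cropped bursts at 100 frames per second or more. Even in slow flow and without adhesion, a contact in a very dense layer may vanish between ordinary frames while still about as long as the water pockets at its ends are wide. Check this in your first bursts, and raise the rate until the collapse spans several frames.
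- Expose for 10 to 20 ms, or less for bursts, with the lowest illumination that gives clean edges and no saturation.
- Focus on the droplet equators and use hardware focus lock if available.
- Stream to an SSD, allowing about 30 GB per ten minute movie.

The water films are too thin to resolve, so measure each contact as the flattened boundary between adjoining water pockets. Record its length and the pocket width when rapid collapse begins. Treat lengths below about 2 µm as unreliable.

The movies give a water area fraction, which differs from the volume fraction because extra water sits near the glass. To convert it, take confocal stacks of the same sample at rest, ideally with a 40× water immersion objective, a pinhole of one Airy unit and 0.5 µm steps. Index mismatch will distort the far side, so use the nearer half and assume symmetry if both surfaces flatten the droplets similarly.

Spend two hours on setup, six on filming and two on confocal stacks, keeping two in reserve. Run a pilot movie through your analysis before the main booking. If haze prevents clean segmentation, move the filming to a spinning disk with a similar field of view.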